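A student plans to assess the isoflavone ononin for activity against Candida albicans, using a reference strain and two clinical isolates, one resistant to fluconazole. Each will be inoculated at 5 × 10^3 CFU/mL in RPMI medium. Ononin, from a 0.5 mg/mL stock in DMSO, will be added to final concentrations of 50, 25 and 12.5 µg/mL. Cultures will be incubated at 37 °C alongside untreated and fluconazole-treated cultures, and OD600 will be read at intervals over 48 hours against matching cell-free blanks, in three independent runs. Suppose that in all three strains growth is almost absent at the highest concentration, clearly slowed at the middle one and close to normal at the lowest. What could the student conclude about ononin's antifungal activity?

I first want to know what the treated cultures receive besides ononin. The stock is only 500 µg/mL, so reaching 50, 25 and 12.5 µg/mL takes dilutions of 1:10, 1:20 and 1:40. That leaves 10%, 5% and 2.5% DMSO, while the untreated cultures have none. Cell-free blanks correct for absorbance, but they cannot cancel the solvent's effect on growth.

Is that enough to matter? Candida generally tolerates about 1% DMSO and is only mildly affected at 2 to 3%, but it is clearly slowed around 5% and largely stopped around 10%. The solvent alone would therefore give much the same pattern as the one described. The matching response of the resistant isolate doesn't reassure me, because fluconazole resistance shouldn't protect against that much DMSO.

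I would conclude that the inhibition is most likely due to DMSO, and that the student cannot claim antifungal activity, an MIC or activity against resistant strains for ononin. Some contribution from it remains possible. I would repeat the assay with a stock of at least 5 mg/mL, check for precipitation in RPMI, and hold DMSO at the same level, 1% or less, in every culture, including a vehicle control. Only inhibition beyond that control could be credited to ononin.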